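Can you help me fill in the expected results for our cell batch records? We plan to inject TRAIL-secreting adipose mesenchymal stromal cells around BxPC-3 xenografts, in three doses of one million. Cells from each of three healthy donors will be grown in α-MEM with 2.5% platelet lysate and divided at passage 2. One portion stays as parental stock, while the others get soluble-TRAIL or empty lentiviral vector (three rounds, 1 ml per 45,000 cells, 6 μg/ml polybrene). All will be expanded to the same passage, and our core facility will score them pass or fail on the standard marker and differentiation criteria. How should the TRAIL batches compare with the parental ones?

The first thing I'd consider is whether TRAIL harms the cells making it. Secretion might give roughly 0.1 to 10 ng/ml between feeds, whereas adipose stromal cells generally tolerate 100 ng/ml or more, so substantial self-killing is unlikely.

Transduction could also cost some growth. Assuming roughly one to ten million infectious units per ml, each round supplies about 20 to 200 per cell, and repeated polybrene exposure can slow proliferation. Could the cells run out of expansion capacity? Even starting from just 45,000 cells, three million takes about six doublings, and enough for ten mice takes nine or ten. Early-passage cells in platelet lysate usually have roughly twenty or more available. Modest slowing is therefore plausible, but failing your criteria would require marker loss or near-absent differentiation, a much larger change. Your empty-vector portion would reveal any such procedural effect.

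I'd enter "expected to pass, comparable to parental and empty vector" for all three donors. That means plastic adherence, at least 95% positivity for CD73, CD90 and CD105, no more than 2% for CD45, CD34, CD14 or CD11b, CD19 or CD79α and HLA-DR, and fat, bone and cartilage differentiation. Transduced batches may take slightly longer to reach the matched passage.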